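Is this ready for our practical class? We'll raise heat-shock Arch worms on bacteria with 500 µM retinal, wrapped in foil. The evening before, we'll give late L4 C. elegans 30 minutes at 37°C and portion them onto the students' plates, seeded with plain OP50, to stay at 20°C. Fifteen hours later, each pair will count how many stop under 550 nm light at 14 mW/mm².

One handover needs changing. You switch on production of a protein and cut off its cofactor in the same session. Production takes hours, and an unbound cofactor may not wait that long, so preparing the animals in advance can leave nothing for the finished protein to use.

The students' plates are where this happens. Arch will build up overnight in worms that are no longer eating retinal. Expect the class to count essentially no paralysed animals, and perhaps to blame the lamps or the strain.

Judging from behaviour, free retinal becomes insufficient within about 6 hours, whereas Arch paralyses only about half the worms at 9 hours and reaches full effect at about 12. Feeding must overlap with the accumulated protein. Seed the students' plates with the same retinal bacteria and keep them in foil, and your 15-hour timing will be fine. If you prefer plain plates in class, do the heat shock earlier, allow 24 hours on retinal, and then portion the worms out. Loaded Arch will keep working for at least another day.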